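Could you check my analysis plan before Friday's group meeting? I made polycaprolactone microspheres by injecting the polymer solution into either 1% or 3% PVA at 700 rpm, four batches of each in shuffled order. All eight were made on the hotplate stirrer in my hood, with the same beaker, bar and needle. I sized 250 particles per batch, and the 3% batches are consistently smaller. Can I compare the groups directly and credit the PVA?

Yes, you can. Such comparisons go wrong when each formulation has its own stirrer, because two models at the same rpm can give mean diameters about a third apart, even with tight replicates. Your eight batches shared one stirrer, beaker, bar and needle, so a difference between instruments cannot explain the gap.

Take the log of each batch's mean diameter and run a two-sample t-test with four values per group. Exponentiate the difference and its confidence limits, and report that size ratio as the effect of PVA in your setup.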